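Anyone staining Toxoplasma cysts would assume that mild detergent merely lets the antibodies in. But keep it in every buffer and it can extract a membrane-associated protein from the edge of older cysts. You would report that the protein relocates with age, when your buffer removed it.

Now think of ribosomes. You add EDTA to take away magnesium and part the two subunits. Their RNA also slackens, and certain proteins fall off, so a real component looks like a bystander. Both treatments do their job and then take something delicate as well.

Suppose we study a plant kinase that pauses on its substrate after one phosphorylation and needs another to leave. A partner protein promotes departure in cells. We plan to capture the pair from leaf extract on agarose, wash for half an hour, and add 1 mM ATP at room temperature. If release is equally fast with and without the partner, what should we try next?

Before hunting for a missing cofactor, look at that half hour. Purifying something selects for its tight associations, and the weaker ones may never reach your assay. The wash is our detergent or EDTA, and the delicate item could be product ADP.

There is a precedent. Bead-isolated aPKC–Par6 on its substrate Lgl behaves as mostly nucleotide-free. ATP alone releases about 80% within minutes, skipping the slow ADP departure that Cdc42 and Crumbs appear to speed up. If our kinase is similar, we would wrongly dismiss its partner.

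So try refilling the pocket, borrowing the aPKC conditions. Give the beads 10 µM ADP with 10 mM magnesium chloride for perhaps fifteen minutes. Cool to 16 °C, reduce ATP to 100 µM, and sample from 2.5 to 15 minutes, with unloaded beads alongside. This should help only if ADP departure is the slow, regulated step. If it is, loading should hold back release by ATP alone, and the partner should overcome the delay.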